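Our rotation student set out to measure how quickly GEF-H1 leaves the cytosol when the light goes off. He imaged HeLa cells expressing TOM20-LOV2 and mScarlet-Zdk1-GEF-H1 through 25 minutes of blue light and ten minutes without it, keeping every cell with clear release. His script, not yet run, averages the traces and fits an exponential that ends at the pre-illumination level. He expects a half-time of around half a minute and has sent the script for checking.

The script assumes the very recovery that needs demonstrating. With unmodified TOM20-LOV2, aggregation can prevent efficient rebinding of GEF-H1, however cleanly it left and however fast LOV2 relaxes. Forcing the curve to baseline turns missing recovery into a misleading rate, and averaging conceals cells that never recover.

Have him plot cells separately, using the bleach-corrected minimum epifluorescence in an area away from the nucleus and crowded mitochondria. The recovered fraction is the lit value minus the final value, divided by the lit value minus baseline. He should look for aggregates and returning mitochondrial signal, then fit any real decays with both plateau and rate free, stating how many cells were left out.

If return is poor, as is likely, refitting will not rescue the experiment. He should repeat it with moxBFP and flanking coiled-coil linkers inserted between TOM20 and LOV2, dim light, and over half an hour of darkness. Only around half the cells may recover even so, which means at least doubling his sample. That yield rests on limited evidence, so he should pilot it first.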